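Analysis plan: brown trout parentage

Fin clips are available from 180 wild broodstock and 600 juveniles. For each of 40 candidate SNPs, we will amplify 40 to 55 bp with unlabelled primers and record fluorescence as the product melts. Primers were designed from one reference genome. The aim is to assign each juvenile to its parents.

Accepting automatic calls could exclude true parents by scoring heterozygotes as homozygotes. A variant beneath a primer, even at its 5' end, can delay amplification of that chromosome, pulling the curve toward the homozygote of the perfectly matched allele. We will therefore validate markers before assigning parents.

1. We will align available trout sequences and avoid variants along both entire primers.
2. We will inspect normalised and derivative curves from about 24 diverse fish. More than one heterozygote shape is the main warning, especially if one approaches a homozygote.
3. We will repeat unusual samples and withhold calls that stay unusual.
4. Using outside primers, we will sequence about 500 bp around the SNP in an unusual heterozygote, a normal heterozygote and a homozygote. The short product would merely return our primer sequences.
5. We will replace any assay whose primer sites vary with a spare marker.

Support for the 5' effect is modest, and some mismatches will be harmless. We will check retained assays with replicates and sequence members of every curve group, including apparent homozygotes, because complete dropout looks normal.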